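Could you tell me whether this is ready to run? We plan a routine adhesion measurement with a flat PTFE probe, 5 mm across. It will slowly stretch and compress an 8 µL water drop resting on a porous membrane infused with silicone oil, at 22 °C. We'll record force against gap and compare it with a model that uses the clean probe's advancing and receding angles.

Not quite, because your model treats the two surfaces as independent, although a drop joins them and one carries a mobile liquid. Such a liquid can creep around a drop to the far side. Without a texture to hold it as a film, it may gather at the drop's edge and anchor it.

Your membrane could supply oil to the probe in this way. If so, the model would allow too narrow a range of angles, and you might blame the force mismatch on the membrane.

On methylated glass, oil arriving along a glycerol–water bridge roughly doubles the angle range and erases the plateaus, probably through a pinning ridge. The infused end slides while the solid end changes angle. For PTFE this is only a suspicion, since a solid that sustains a continuous film may behave differently. Cycle a sessile drop's volume on your probe material before and after oil reaches it, and look for a wider range. Then run one bridge with dyed oil, tracking angle and radius at each end. If the probe's contact line stays nearly still while its angle sweeps beyond the dry limits, give the model the measured angles at each gap.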